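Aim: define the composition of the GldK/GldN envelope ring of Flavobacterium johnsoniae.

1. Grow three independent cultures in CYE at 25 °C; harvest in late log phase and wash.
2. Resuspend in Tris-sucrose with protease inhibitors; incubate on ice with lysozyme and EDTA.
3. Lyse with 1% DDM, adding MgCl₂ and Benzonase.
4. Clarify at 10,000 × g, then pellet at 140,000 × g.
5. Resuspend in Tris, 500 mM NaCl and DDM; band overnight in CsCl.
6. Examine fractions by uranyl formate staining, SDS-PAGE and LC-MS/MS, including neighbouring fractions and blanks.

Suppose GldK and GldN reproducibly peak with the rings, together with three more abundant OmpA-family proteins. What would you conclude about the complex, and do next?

The abundance of the OmpA-family proteins makes me ask how much carryover would be needed to explain them. As a rough estimate, a cell might hold ten rings with a few dozen copies of each subunit, giving several hundred GldK molecules. Major OmpA-family proteins can reach roughly a hundred thousand copies. Retaining just one percent of that pool could outweigh the ring proteins.

There is also a plausible carrier, because OmpA-like domains bind peptidoglycan. Lysozyme works slowly on ice, and the few cuts needed to permit lysis are far fewer than those needed to dissolve the wall. DDM will not finish that digestion. Wall fragments bearing protein and residual outer membrane could stay suspended at 10,000 × g and pellet at 140,000 × g. CsCl then separates by density rather than size, so protein-rich fragments could band with the rings at roughly 1.3 g/mL, or remain attached to them.

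Other explanations seem weaker. Benzonase with magnesium should deal with nucleic acid tangles, and 500 mM salt should reduce casual electrostatic sticking. At about 20 mM, DDM is roughly a hundred times its critical micelle concentration, although resistant outer membrane patches could persist. Blanks address handling and instrument carryover, but neither they nor neighbouring fractions exclude a second particle of similar density. Such a particle would also appear in all three cultures, and irregular fragments are easily overlooked in negative stain.

I would conclude with fair confidence that the rings contain GldK and GldN, while treating the OmpA proteins as probable envelope carryover. I would next process a gldK deletion strain identically, checking whether they band in the same place without rings. I would also digest half of a wild-type preparation thoroughly with warm mutanolysin and reband it beside a mock digest. Only proteins that require rings to band there and stay with them after digestion would remain candidate subunits.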